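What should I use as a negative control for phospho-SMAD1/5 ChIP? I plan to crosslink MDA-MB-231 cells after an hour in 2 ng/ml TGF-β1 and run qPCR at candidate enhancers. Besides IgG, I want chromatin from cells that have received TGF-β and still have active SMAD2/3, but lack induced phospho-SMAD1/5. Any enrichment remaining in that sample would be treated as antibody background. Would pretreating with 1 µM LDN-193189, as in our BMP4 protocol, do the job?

Add 0.25 µM SB-431542 to the 1 µM LDN-193189 when you pretreat the control dishes. In MDA-MB-231 cells at your ligand dose, this pair leaves no detectable TGF-β-induced phospho-SMAD1/5 while keeping most SMAD2 phosphorylation.

Your BMP4 protocol doesn't transfer as written. LDN-193189 blocks the response to BMP4 in this line, but it only reduces the response to TGF-β. Your supposed negative would still contain the very protein you are immunoprecipitating. You could then subtract real binding as background, or discard a real site because its enrichment persisted.

Set up unstimulated dishes, TGF-β with vehicle, and TGF-β with both inhibitors, and crosslink at one hour, around the phosphorylation peak. Lyse a sister dish for each at the same moment. Blot those lysates to confirm loss of induced phospho-SMAD1/5 and retention of phospho-SMAD2. Don't raise SB-431542 to 10 µM for good measure, because that also abolishes the SMAD2/3 arm you want to keep.

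Use chromatin from the two-inhibitor dishes as your biological negative, and run IgG alongside it.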